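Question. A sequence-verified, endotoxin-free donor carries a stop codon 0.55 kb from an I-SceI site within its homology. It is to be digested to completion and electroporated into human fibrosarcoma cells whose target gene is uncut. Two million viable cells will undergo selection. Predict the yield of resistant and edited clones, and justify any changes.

Model answer. Toxic contamination is a common worry with plasmids, but this preparation is free of endotoxin.

More significant is that the reagent is primed before being transported. A primed molecule is often less durable, so greater reactivity need not mean more product. Here, ends intended for recombination may instead admit exonucleases, although this is unproven. A prediction based on reactivity alone would be too optimistic.

Going by the one fibrosarcoma line characterized, expect about 700 resistant colonies and probably no edited clone. Circular donor cleaved intracellularly should give about 2,000 colonies, with roughly one to eight targeted. Only about a third of those would keep an edit at this distance, on limited evidence.

The cut should therefore be relocated about 1 kb from the stop codon, with homology on both sides. Omit the digest, and deliver 10 micrograms of circular donor with about 13 micrograms of plasmid encoding nuclear-localized I-SceI in 0.8 mL. Test both junctions and sequence the codon.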